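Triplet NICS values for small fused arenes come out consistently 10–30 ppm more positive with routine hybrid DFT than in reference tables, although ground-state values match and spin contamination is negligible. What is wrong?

Most likely nothing is wrong with your inputs, and the offset comes from the method. In small acenes, UB3LYP exaggerates triplet paratropicity relative to full π space CASSCF, a common source of reference values, and similar hybrids may do the same. The paramagnetic response depends on small orbital gaps and nondynamic correlation, so it can be poor even when spin contamination is negligible and the ground state agrees.

I would check these in order:

1. Find the method behind the tables, then repeat one molecule at fixed geometry with BHandHLYP, CAM-B3LYP and UHF. A substantial drop with more exact exchange supports this explanation. Watch S squared, which usually rises too.
2. Confirm that the geometry and state match. Vertical and relaxed triplets can differ considerably, and a stable solution may still have a different orbital occupation from the tabulated one.
3. Confirm the probe height and tensor component, although matching ground states make this unlikely.

To settle it, reproduce one entry with the reference method. For CASSCF, Dalton provides GIAO shieldings, and a full π active space is practical up to three rings. CASSCF lacks most dynamic correlation, so part of the gap may belong to the reference.

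DFT remains useful for trends among strongly antiaromatic rings, but avoid subtracting a constant correction. Treat positive values below about 30 ppm as provisional, since your offset could change their sign. Where CASSCF is unaffordable, pair UB3LYP with UHF, which usually errs the other way, though they are not strict bounds. Accept labels on which they agree. If modest values straddle zero, give both and call the ring probably nonaromatic.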